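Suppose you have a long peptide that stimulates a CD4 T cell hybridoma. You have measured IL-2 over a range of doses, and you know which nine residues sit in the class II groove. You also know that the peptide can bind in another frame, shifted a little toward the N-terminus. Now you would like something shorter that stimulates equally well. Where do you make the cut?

Many of you will leave two residues before the core, since those make conserved backbone hydrogen bonds. Leave four, and leave them native. If the core begins at residue n, start at n minus four, which we call P-4.

Why? Those outer residues can be worth severalfold in potency, and losing them can lower even the maximal response. Glycines buy back only some of that, because side chains matter as well as length. The flank probably steadies binding, although that is an inference.

What about the other frame? One residue can be both its anchor and your flank, so cutting can hurt more than the competition did. Keep it unless removal demonstrably helps or you need a single register.

This advice rests largely on one epitope, so test it. Compare the parent with P-4, P-3 and P-2 starts, plus a control with glycines at P-4 and P-3. Hold the core, C-terminus and terminal chemistry constant. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), and go shorter only when both EC50 and maximum hold up repeatedly.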